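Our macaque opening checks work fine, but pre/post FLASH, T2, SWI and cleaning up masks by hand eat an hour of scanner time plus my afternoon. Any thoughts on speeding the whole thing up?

I'd script the masks first, since that should recover most of your afternoon without changing a working protocol. Make one good brain mask per monkey, with ventricles and large vessels marked, and carry it to each session by rigid registration in ANTs or FSL. For new animals, AFNI's @animal_warper with the NMT template gives a good start.

Have the script divide post by pre FLASH, normalize to untreated tissue and threshold near the target at about three standard deviations above the contralateral mean. Then you only review a whole-brain overlay, which also catches off-target opening. Check it against five to ten hand-cleaned sessions before switching.

At the scanner, run pre FLASH, inject through an extension line without moving the animal, and acquire T2 and SWI while waiting for enhancement. Finish with post FLASH at your usual delay. Gadolinium affects T2 little but can change how vessels look on SWI, so keep SWI before injection if you need strict comparison with older scans. Twofold parallel imaging, if your coil allows it, should help bring the total to around 30 minutes.

If you only need an outline, one post-contrast T1-SPACE (3D variable-flip-angle turbo spin echo, TR 700 ms, TE about 6.4 ms at 3 T) might replace both FLASH scans. It suppresses flowing blood, leaving fewer vessels to edit out. The benefit varies between setups, so first compare outlines over a few sessions, alternating the post-contrast order and checking for bright slow veins.

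For established targets and settings, you could reserve T2 for periodic checks or unusual cavitation. I'd keep SWI, as your best check for small bleeds. While you use FLASH, keep the same-day pre scan too, because reusing an old baseline creates artifacts that put you back to editing masks.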